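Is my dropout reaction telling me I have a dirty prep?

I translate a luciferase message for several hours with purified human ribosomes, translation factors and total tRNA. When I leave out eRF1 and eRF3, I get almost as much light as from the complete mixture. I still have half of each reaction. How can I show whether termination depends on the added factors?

Luminescence reports active enzyme, wherever its chain ends. Given hours without release factors, ribosomes apparently accept a mismatched tRNA at the stop codon and make longer luciferase that can still work. Your signal therefore does not establish contamination.

Compare sizes on a Western blot, ideally through an N-terminal tag, with and without RNase A treatment. Expect an extra 0.11 kDa per codon up to the next in-frame stop or transcript end. Longer, RNase-resistant products specific to the dropout indicate dependence. Results differ among laboratories, so let your own blot decide.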